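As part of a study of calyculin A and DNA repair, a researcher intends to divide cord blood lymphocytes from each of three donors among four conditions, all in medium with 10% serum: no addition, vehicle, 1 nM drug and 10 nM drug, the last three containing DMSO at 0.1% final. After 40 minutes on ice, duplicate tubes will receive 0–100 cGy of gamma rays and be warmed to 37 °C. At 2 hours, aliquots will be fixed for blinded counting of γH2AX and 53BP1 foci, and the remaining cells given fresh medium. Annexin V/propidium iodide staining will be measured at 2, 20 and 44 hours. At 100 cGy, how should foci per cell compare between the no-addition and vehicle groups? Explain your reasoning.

Your foci begin as double-strand breaks, many caused by hydroxyl radicals, so the first place signal could be lost is to scavenging by DMSO. At 0.1%, you have about 14 mM present during irradiation, giving a scavenging rate of roughly 10⁸ per second. The cell's own constituents already remove these radicals at something approaching 10⁹ per second, and direct ionisation of DNA is untouched. Substantial protection generally takes hundreds of millimolar DMSO. My rough estimate here is a loss of a few percent of breaks, perhaps up to ten.

The breaks then become foci on warming, and some disappear through repair over two hours. Both groups share the same chilling and warming, and 0.1% DMSO is unlikely to alter signalling, repair or background foci appreciably over that time.

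Finally, damaged cells could drop out of the count through apoptosis, being lost in handling or excluded for pan-nuclear γH2AX. That would require the vehicle to remove a sizeable, selective fraction by two hours. Lymphocytes tolerate this concentration well, and radiation-induced apoptosis mostly comes later, as your two-hour annexin sample can confirm. The medium change comes after sampling and cannot affect these counts.

You should therefore expect about the same number of foci in the no-addition and vehicle groups at 100 cGy, very roughly 5–10 per cell and well above unirradiated levels. Any slight reduction with DMSO is unlikely to be resolved with three donors. Use the vehicle group as the comparator for calyculin A, since its solvent exposure is matched.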